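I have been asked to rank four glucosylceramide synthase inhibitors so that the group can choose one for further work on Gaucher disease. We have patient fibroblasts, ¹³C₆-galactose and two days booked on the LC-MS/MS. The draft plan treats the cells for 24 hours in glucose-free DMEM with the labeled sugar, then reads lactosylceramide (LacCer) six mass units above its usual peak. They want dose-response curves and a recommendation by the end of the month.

A ranking rushed out from this plan could mostly reflect noise. If untreated wells barely clear the quantification limit, partial and complete inhibition will look alike.

My first change is to use regular 25 mM glucose DMEM with 2.5 mM tracer and no starvation. Removing glucose sounds like a way to enrich the label, but reportedly leaves far less labeling, as does merely lowering it. Presumably synthesis slows because galactose is poor fuel for fibroblasts. The support is only qualitative, so if the group wants less glucose, I will first test 0, 5 and 25 mM for 24 hours at fixed tracer, reading both labeled fraction and amount per milligram of protein.

I also need M+12. Labeled UDP-galactose epimerizes to UDP-glucose, so M+6 captures under a third of labeled LacCer and GM3. I will acquire +6.02 and +12.04 for singly charged LacCer, GM3 and Gb3, plus +18.06 for Gb3, and sum them because LacCer feeds the other two. Once I know that signal rises with time, I can fit curves relative to vehicle.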